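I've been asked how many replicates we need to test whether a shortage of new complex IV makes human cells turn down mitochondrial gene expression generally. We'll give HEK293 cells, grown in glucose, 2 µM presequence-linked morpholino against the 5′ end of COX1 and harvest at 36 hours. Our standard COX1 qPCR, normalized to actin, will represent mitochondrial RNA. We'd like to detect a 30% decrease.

Before estimating variance, I notice that one molecule is both the thing we perturb and our representative of a whole class. A message that can't be translated may change in abundance for reasons of its own, and then it tells us nothing about its neighbors. Replication would only make that bias look more convincing.

Here COX1 stands for every mitochondrial transcript. If it alone dropped, we would announce a general shutdown while the other messages were untouched.

That can happen in cultured human cells. Although morpholinos don't cleave RNA, one that blocks COX1 can deplete its message rapidly and strongly, while the other transcripts hold for about 48 hours. Poor translation is one explanation, but ribosome inhibitors lower, raise or spare this RNA in different labs, and nobody knows why. I need to see what our cells do.

So the replicate number waits for a pilot. I'll confirm the block by labeling new mitochondrial proteins under emetine, and collect RNA at 4, 24, 36 and 48 hours. I'll measure ND1, CYTB and ATP6 against actin as the real endpoint, report COX1 separately against both actin and those three, and check mitochondrial DNA copy number. A fall confined to COX1 won't count as a general response. Then I'll size the experiment from the variation in the untargeted transcripts between independent cultures.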